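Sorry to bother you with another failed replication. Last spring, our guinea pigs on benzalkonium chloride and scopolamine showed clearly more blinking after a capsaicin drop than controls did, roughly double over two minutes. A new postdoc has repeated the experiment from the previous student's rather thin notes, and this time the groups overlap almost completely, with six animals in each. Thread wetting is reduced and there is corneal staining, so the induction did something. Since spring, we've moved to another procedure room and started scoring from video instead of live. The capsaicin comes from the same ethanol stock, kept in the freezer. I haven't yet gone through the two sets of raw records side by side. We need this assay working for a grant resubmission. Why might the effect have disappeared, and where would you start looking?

My first suspects are the test day and the capsaicin dose actually reaching the eye, followed by scoring. Start with the raw records, because higher control counts suggest a stronger stimulus or stress, while lower counts in both groups suggest a weaker stimulus or missed blinks. A drop in model animals alone points to timing or induction.

1. The postdoc may have tested too early. With 0.2% benzalkonium plus scopolamine, corneas can be injured and nearly numb around day 10, then hypersensitive by day 21 as dosing continues. Staining and low tears don't prove sensitization. Compare dosing and test days, and retest from day 21, still dosing, once esthesiometry shows greater sensitivity than controls. Capsaicin responses may not track touch exactly.
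2. The dose may have changed. Ethanol evaporation concentrates the stock, and thin notes invite dilution errors. Too much saturates both groups, and too little barely stimulates either. Make fresh stock, and ask the former student about concentration, vehicle and drop volume.
3. Video scoring may count different things. Sustained squinting can make the sorest animals blink least. Score the same session live and on video, blinded, including time with the eye closed.
4. The new room or handler may alter responses. Habituate for three days, and match humidity, airflow and time of day.

After the records, rescore the existing videos. If timing matches, pilot fresh capsaicin at a tenth, a third and the full spring concentration in both groups, on separate days, and choose a clearly submaximal dose. Confirm in a new cohort of roughly ten to twelve per group, as spring's effect may have been overestimated. If separation remains poor, try hypertonic saline as the challenge.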